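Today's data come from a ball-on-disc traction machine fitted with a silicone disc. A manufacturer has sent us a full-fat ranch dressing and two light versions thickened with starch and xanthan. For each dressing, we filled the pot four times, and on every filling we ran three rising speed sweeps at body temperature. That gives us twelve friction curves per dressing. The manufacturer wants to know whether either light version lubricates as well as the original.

Which of those twelve curves may we average? Only those with the same sweep number. The dressing stays in the pot, being sheared and warmed, so each sweep meets a different material. Light, thickened products can lose proportionally more friction along the way than full-fat ones. If you throw out sweep 1 as running-in, you may lose nearly all of the original's advantage, and if you pool everything, you dilute it. Thickened emulsions probably have to break down before they release an oil film, although that explanation is unconfirmed.

First, confirm that all fillings had the same load, temperature, slide-to-roll ratio, ramps and rests.

Second, at each speed, add the four sweep 1 values, divide by four, and calculate their standard deviation. Repeat for sweeps 2 and 3. Claims about a recipe will need independently made batches.

Third, draw three panels of friction against log speed, one per sweep, with every dressing in each. The first shows nearly intact dressing, and the others show increasingly worked dressing.

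Fourth, compare within panels. Keep the slow end, because products may separate most at the boundary friction peak and look alike near the minimum. Find those regions on this machine's curves.

Fifth, calculate (μ₁ − μ₃)/μ₁ at the peak for each filling, where μ is the friction coefficient and the subscript is the sweep. Compare this fractional drop between dressings.

Finally, ask whether the disc changed. Use one ball and disc per batch, cleaning between fillings. If high friction returns with each refill, permanent wear cannot explain the fall. Drops that differ by dressing also point to the sample, though running-in may contribute. A drop seen only on a new disc suggests conditioning.

You may discard sweep 1 if conditioning is all it reflects, and you may pool sweeps if they agree within replicate scatter for every dressing.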